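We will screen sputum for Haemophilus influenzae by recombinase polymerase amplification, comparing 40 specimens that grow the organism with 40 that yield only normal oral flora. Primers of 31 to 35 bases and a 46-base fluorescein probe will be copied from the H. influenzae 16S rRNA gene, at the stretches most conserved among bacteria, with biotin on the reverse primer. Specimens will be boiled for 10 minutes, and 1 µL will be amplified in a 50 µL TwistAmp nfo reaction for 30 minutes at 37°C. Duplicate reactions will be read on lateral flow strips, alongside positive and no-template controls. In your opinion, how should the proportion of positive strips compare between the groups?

The comparison depends on whether the oligonucleotides can distinguish H. influenzae from everything else in sputum. Although copied from its 16S gene, they come from the stretches most conserved among bacteria, which are the regions used for universal bacterial detection. Oral streptococci, Neisseria, Prevotella and commensal Haemophilus will carry identical or closely similar sequences.

Discrimination would require the remaining differences to block amplification or probe cleavage. That is unlikely, because recombinase polymerase amplification with long primers at 37°C commonly tolerates several mismatches, and close relatives may present none. The probe adds little selectivity, since it also targets a conserved stretch. Nor will the competing template be scarce. At roughly a million to a hundred million bacteria per millilitre, 1 µL contains a thousand to a hundred thousand cells, most with several 16S copies. Even inefficient lysis by boiling should leave enough to saturate a 30-minute reaction. Sputum inhibitors could cause occasional failures, but the input is diluted fiftyfold and both groups would be affected.

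A second concern is bacterial DNA in the reagents, whose recombinant enzymes can carry residual E. coli DNA. Universal primers may amplify this and turn the no-template strips positive. Clean blanks, however, would not establish specificity, because they contain no oral flora.

The proportion of positive strips should therefore be about the same in both groups, probably at or near 40 of 40 in each. The assay will report the presence of bacteria and will not identify H. influenzae. The primers and probe should be redesigned against a discriminating target such as hpd or fucK, then checked against H. haemolyticus, H. parainfluenzae and mixed oral flora before the 80 specimens are tested.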